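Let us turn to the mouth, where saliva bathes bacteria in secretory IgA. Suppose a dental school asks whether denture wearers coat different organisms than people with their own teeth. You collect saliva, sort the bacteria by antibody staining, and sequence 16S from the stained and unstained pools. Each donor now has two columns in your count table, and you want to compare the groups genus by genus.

You would score each genus as −(log pos − log neg) / (log pos + log neg), using its proportions in the two pools plus a pseudocount. Now imagine a donor with 80,000 stained reads and 10,000 unstained. Does trimming both to 10,000 make them equivalent?

It may not. Denoising may already have erased rare organisms from the smaller library, which would make them look coated. That explanation is unproven, and nobody can promise you the direction or size of the bias. You have to measure it.

So, before trimming, write down log2(stained reads / unstained reads). Our donor gets 3. Call that the imbalance, and graph it by group and batch. Ask by PERMANOVA whether it explains the score profiles. Then, and this is the step to remember, put it in every genus's regression:

score ~ dentures + imbalance + batch + age + sex

Correct for false discoveries, bootstrap the hits, and show the estimates with and without imbalance. What if all the denture wearers sit at one end of your graph, alone? Then you must resequence or admit confounding.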